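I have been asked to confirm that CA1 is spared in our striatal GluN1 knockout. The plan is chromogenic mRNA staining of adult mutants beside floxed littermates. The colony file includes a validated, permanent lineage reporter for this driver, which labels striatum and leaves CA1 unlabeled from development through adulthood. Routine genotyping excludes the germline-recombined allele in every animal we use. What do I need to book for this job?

My first thought is whether I need time on the patch rig. Where Cre has been active, CA1 can stain nearly normally even though about half its pyramidal neurons show no detectable spontaneous NMDA currents. That mismatch is known in adults of one line with one probe, and it is reason enough to record before clearing a Cre-positive region.

But has Cre ever been active in this CA1? The reporter is validated and marks cells permanently, so it would have caught even a brief developmental episode. CA1 is unlabeled. The other route to deletion would be an allele that recombined in the germline, and genotyping excludes that. There is no deletion here for a stain to miss.

The ordinary comparison will therefore do. I will process matched sections from both genotypes together, keep color development times equal, and score them blind. Striatum will show me whether the intended recombination occurred. I am booking only the histology bench, and if CA1 stains normally I will report it as spared, citing the reporter and genotyping.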